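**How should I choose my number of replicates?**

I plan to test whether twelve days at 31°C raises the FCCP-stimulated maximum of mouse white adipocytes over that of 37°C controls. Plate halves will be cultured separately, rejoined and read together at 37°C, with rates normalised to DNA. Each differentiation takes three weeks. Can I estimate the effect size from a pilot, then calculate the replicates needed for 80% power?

**Best answer**

Most people would worry about variation between runs, but rejoining the halves puts both groups in the same one.

The harder issue is that your unlike groups are being scored on one group's terms. This can shrink a real advantage systematically, and replication doesn't remove bias. New RNA polymerases suffer this way when screened in the standard enzyme's alkaline buffer: those preferring mild acid look weak however many tubes you run.

Your inherited setting is 37°C. The pilot could show almost no difference in maximum, leading you to budget for an enormous experiment or abandon a real effect.

Cool-adapted adipocytes exceed controls in maximal respiration at 31°C, yet can merely match them at 37°C. The reason is unknown, and seeing their usual 2.5-fold basal rise is no reassurance, because that appears either way. Pilot two rejoined plates per differentiation, one at each assay temperature. Then size the experiment for the difference at 31°C and the culture-by-assay-temperature interaction, counting independent differentiations as your replicates.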